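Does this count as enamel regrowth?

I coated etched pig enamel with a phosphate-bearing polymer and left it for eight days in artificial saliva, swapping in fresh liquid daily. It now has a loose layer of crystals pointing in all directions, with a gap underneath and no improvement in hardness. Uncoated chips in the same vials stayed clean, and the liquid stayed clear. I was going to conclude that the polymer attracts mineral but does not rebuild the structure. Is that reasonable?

Your reading is right. Disorder can be misleading when a heavily supersaturated solution drops mineral on everything, controls included. In that case, you would try about six days in a slower medium before blaming the coating. Your uncoated chips stayed clean in the same vials, however, so indiscriminate precipitation does not explain this layer. It depends on the polymer. Show coated and uncoated cross-sections together, report hardness recovery as (treated − etched)/(sound − etched), and conclude that the polymer promoted unoriented deposition without mechanical repair in your setup.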